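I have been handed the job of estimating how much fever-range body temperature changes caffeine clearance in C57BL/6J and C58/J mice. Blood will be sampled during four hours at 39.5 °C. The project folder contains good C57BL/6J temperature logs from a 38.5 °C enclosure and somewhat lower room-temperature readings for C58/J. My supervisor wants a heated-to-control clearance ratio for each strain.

My ratios are comparable only if both strains get equally hot. I am tempted to give the cooler mice more heat, but resting values mislead here: C58/J overshoots 40 °C at our setting and should need about five degrees less. I will therefore pilot three at 33.5 °C, checking every five minutes and adding 0.5 °C only if they stabilize too low. Approaching 40 °C means turning down, while distress or 40.5 °C means removal and cooling. Caffeine dosing can wait until each trace stays between 39 and 40 °C.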